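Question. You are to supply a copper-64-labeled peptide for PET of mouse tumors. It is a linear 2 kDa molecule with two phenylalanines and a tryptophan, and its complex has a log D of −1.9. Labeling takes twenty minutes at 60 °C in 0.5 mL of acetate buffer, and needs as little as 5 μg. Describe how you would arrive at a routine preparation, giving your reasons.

Model answer. Whatever vessel is chosen, a very small amount of solute will face a broad expanse of wall. Individually trivial contacts can then strip much of it from solution, and whole-molecule properties predict this poorly. The growth factor FGF1, for instance, can stick to receptor-free agarose beads, although its charge would suggest less trouble than its better-behaved relative FGF2.

Log D could be similarly misleading here, because the aromatic residues may adhere even though the complex prefers water. Optimizing labeling yield alone might then produce an excellent chromatogram and too few doses.

Ordinary glass can keep over 80% of a hydrophilic technetium peptide with such residues at 5 μg. Whether this copper tracer behaves alike must be measured. I would label 5, 15 and 30 μg in silanized glass at the stated volume and temperature, with an untreated vial for comparison. After assaying each liquid and emptied vial, I would calculate recovery as decay-corrected withdrawn activity over starting activity. I would not automatically remove unlabeled peptide, since tumor uptake can fall with too little carrier as well as too much. Instead, I would find the useful molar activity range by biodistribution, choose a mass that recovers reproducibly within it, and confirm it at full scale.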